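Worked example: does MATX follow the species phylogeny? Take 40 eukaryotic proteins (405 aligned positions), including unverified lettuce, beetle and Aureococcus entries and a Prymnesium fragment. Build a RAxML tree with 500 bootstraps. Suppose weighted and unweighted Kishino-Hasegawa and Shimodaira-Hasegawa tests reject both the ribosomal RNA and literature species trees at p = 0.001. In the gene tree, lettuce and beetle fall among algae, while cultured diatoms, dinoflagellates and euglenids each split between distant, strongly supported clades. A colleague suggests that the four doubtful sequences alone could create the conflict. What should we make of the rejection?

The rejection should stand. MATX does not follow the species phylogeny, and the conflict extends well beyond the four doubtful sequences.

The colleague has good reason to distrust those entries. A lettuce or beetle sequence nested among algae could easily be a contaminant, and forcing it into its supposed place would cost a great deal of likelihood. The Aureococcus entry might be misassigned, and a fragment can be placed poorly. Together they could inflate the test statistics.

For them to create the whole conflict, however, the remaining 36 sequences would have to fit the species tree. Instead, cultured diatoms, dinoflagellates and euglenids each split between distant, strongly supported clades, although each is a single group in the species phylogeny. None of these splits involves a doubtful entry, and removing four other tips is very unlikely to reunite all three groups. The rejection also holds for both reference trees and under the Shimodaira-Hasegawa test, which is more conservative than Kishino-Hasegawa when one tree was estimated from the same data.

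The tests do not identify the cause. Horizontal transfer and ancient duplication followed by differential loss can both produce such a pattern. We should therefore report that the MATX gene tree is incongruent with the species tree, resting the case on the cultured groups and making no claim that lettuce or beetles truly carry the gene.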